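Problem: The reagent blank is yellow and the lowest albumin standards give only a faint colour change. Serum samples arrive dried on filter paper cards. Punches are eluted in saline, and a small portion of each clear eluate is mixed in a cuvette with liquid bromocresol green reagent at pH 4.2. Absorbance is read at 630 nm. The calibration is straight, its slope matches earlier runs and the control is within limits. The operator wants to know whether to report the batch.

Assessment: A yellow blank and a faint change at low concentration are normal. A weak response calls for a trial about one pH unit higher when the dye and buffer themselves are dried on filter paper and the colour develops there. In this procedure the card only carries the specimen. The dye meets the protein in buffered solution, so the conventional pH applies, and the unchanged slope and acceptable control give no reason to alter it.

Action: Keep the reagent at pH 4.2 and retain its usual buffer strength. Zero on the reagent blank and read standards and eluates at the same interval after mixing. Calculate concentration as (absorbance − intercept) / slope, then correct for the dilution during elution. Confirm that an eluate of unused card reads as a blank and that control serum dried on a card gives acceptable recovery. Report results within the validated range. For eluates below it, repeat with more punches or less saline and check recovery again, or report them as below the quantification limit.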